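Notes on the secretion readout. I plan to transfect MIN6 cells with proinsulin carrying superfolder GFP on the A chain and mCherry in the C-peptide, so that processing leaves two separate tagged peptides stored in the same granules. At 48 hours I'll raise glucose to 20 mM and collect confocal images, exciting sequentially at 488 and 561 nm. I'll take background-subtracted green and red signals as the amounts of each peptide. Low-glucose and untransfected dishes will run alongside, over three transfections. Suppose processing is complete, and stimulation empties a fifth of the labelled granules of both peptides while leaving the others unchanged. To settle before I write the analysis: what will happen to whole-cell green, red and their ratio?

Let's give the cell 1,000 labelled granules, each contributing g units of green and r of red. After stimulation we have 800, so the ratio goes from 1,000g/1,000r to 800g/800r. The released peptides pass from a cell of roughly a picolitre into a millilitre or so of bath, and contribute essentially nothing to the image.

Could energy transfer between the packed fluorophores upset this? At an illustrative 1 mM of each tag, acceptors are spaced roughly 12 nm apart, against a Förster radius near 5 nm. Some transfer is plausible, especially in a dense core, and sequential excitation doesn't prevent it from dimming green. But it operates over nanometres within a granule roughly 300 nm across. Emptying one granule doesn't alter the spacing in another, so even substantial transfer just changes g by a constant factor, which cancels.

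Acid quenching works the same way. At around pH 5.5, superfolder GFP may lose roughly half its brightness, so our signals aren't directly comparable molar amounts, but unchanged granules keep the same quenching. Fusion gives a green flash, typically lasting seconds or less, which involves very few granules at once in a response spread over minutes. Quenching would matter if a bright pool sat outside the granules. If unreleased ER reporter supplied 40% of green and 20% of red, they would fall by 12% and 16%, raising the ratio about 5%. Your assumption of complete processing and granule storage removes that pool, though it is worth looking for in real cells.

Under your assumptions, whole-cell green and red each fall by about 20%, and their ratio stays unchanged. The ratio therefore won't report this secretion. We should write the analysis around each channel's integrated intensity over the whole cell volume, normalized to its own baseline and compared with the low-glucose dishes for bleaching, keeping the ratio as a check that both peptides leave together.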